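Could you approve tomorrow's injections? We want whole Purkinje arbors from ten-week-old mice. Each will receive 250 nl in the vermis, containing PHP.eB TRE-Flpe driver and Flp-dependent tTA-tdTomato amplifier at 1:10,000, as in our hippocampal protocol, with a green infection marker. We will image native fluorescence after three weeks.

Not yet. Your conditions were chosen for a different, very responsive target, and under such conditions a modest capacity can score as zero. Similarly, a weakened bacterial CRISPR defence can look dead against phage while still rejecting plasmids, although the mechanism there is different.

Purkinje cells are your modest responders, probably because leaky Flpe triggers their amplifier less easily. You would see green infected cells with hardly any red arbors, and might blame good stocks.

They need about 1:30, three hundred times your driver dose. Inject replicate mice at 1:10, 1:30 and 1:100. Leave the amplifier at 60% of each mixture, since switching falls nonlinearly as genomes become scarce, and adopt whichever ratio gives separable arbors.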